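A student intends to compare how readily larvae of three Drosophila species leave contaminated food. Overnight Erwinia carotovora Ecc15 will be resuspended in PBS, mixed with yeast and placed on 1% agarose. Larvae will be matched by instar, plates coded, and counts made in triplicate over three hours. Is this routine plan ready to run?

The design relies on cells staying active in deliberately simplified surroundings. Such surroundings often omit something that the activity needs. Retinal pigment cells, for instance, give a nitric oxide response to red light in buffer containing pyruvate, but none without fuel.

Here the underfed cells would be the bacteria. D. melanogaster stays on these patches over agarose, and the other species may too, making all three look equally indifferent.

The plan needs a different base. Stationary-phase Ecc15 repels melanogaster on nutrient agar, apparently by resuming metabolism, which yeast paste alone seems not to support. Pour LB agar and rest the patches on it for 30 minutes before adding larvae. Include clean yeast, use melanogaster as the positive control, and pilot both bases for the other species.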